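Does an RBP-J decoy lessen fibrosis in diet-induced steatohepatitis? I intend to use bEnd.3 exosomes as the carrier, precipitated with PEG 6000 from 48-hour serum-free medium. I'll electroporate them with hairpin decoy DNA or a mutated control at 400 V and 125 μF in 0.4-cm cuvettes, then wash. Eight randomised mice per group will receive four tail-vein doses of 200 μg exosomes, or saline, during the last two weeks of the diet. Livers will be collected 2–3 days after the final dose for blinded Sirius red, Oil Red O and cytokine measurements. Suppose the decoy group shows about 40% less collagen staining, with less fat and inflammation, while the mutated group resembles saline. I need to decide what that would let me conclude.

I'll follow a vesicle through the procedure. It is packed together with other vesicles and proteins by PEG, then exposed to about 1 kV per centimetre alongside the DNA. It might leak, fuse or clump, and metal released from the electrodes can precipitate DNA that survives washing. Could that altered material explain the benefit? It would have to improve the liver only when it carries the decoy sequence. The mutated hairpin should behave almost identically during the pulse and wash, yet those mice resemble saline controls. Damage could therefore change the delivered dose, but it is a poor explanation for the difference.

After injection, the particle is probably cleared within minutes to hours, largely by liver macrophages, whether it is intact or aggregated. Much of its DNA will be degraded, while some may escape and bind RBP-J. I wonder whether that activity would have faded by collection, 2–3 days after the last dose. It might have, but collagen reflects deposition and removal over weeks, so the benefit should outlast the decoy. Any rebound would tend to shrink the observed effect.

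Inside the cell, the hairpin could also meet DNA sensors or other transcription factors. A general response to DNA should appear with the mutated control too. Sequence-dependent binding to another protein remains possible, but RBP-J is the likeliest target, and reduced Hes1 or Hey1 in liver macrophages soon after dosing would support that.

I would conclude that the decoy preparation lessens fibrosis in this model in a sequence-dependent way, with about 40% less collagen staining and accompanying reductions in fat and inflammation, consistent with inhibition of Notch–RBP-J signalling. The result would not identify the responsible cell type or prove that the DNA travelled inside intact exosomes. Distinguishing slowed progression from reversal would require livers collected when treatment began.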